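How much would you stake, dear student, on the position of a peak? Some divalent lanthanide compounds absorb X-rays at almost exactly the energy of their oxidised counterparts, so a sound sample can be written off. Telling them apart takes another feature, a slight shoulder belonging to the oxidised form.

Bacteria held for hours in cold vancomycin set a comparable trap. They can yield a particle, perhaps from ruptured cells, that sediments with half-built ribosomes and suggests stalled assembly. Composition and timing help to distinguish the two. In neither field does sharing a position establish sharing an identity. That brings me to your project.

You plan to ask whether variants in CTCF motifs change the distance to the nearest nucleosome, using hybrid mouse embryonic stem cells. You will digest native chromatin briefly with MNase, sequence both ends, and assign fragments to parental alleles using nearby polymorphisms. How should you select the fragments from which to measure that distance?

Whatever you select by length will include everything that protects that much DNA, just as those peaks admit more than one species. Bound CTCF sites can give central fragments of about 122–137 bp, possibly from the factor's complex. A customary 130–200 bp window could therefore put the "nearest nucleosome" on the motif, artificially shortening the distance on the better-bound allele.

Laboratories haven't reached agreement here, so first plot length against midpoint position for strongly bound alleles. Measure flanking nucleosomes from roughly 162–188 bp fragments, keeping the minimum above any central cluster and sacrificing the 147 bp class. Track 122–137 bp separately, with the same limits for both alleles. Fragile nucleosomes may contribute there too, so before saying that a variant displaces CTCF, obtain allele-resolved CTCF ChIP, along with H3 ChIP after light and heavier digestion.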